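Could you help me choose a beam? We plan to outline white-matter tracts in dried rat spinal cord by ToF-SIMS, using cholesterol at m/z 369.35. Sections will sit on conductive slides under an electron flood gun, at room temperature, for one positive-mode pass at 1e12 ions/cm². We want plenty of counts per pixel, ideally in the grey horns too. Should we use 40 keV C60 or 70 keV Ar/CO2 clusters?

Charging is the usual fear with tissue, but your flood gun should handle that. What catches my eye is that you are choosing between a harsh probe and a mild one with a fixed number of shots. Signal depends on how much each shot releases and ionises, as well as how much survives, so the mild option can deliver less.

In dried brain, C60 gives more m/z 369 than Ar/CO2 at these energies despite fragmenting more, probably because it sputters more material. I suspect the same in cord, where Ar/CO2 could leave you with dim tracts and apparently empty horns.

Of the two, try C60. It too can nearly miss grey matter in some labs, so if the horns become essential, start with water clusters. Since cord may differ from brain, settle it on a spare section in positive mode: match the doses, average about five areas each of grey and white matter, and compare counts / (dose × area).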